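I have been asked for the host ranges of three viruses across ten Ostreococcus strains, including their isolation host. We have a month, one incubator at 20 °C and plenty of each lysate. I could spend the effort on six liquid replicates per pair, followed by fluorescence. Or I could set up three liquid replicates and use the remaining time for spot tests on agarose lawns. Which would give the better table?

This is a choice between asking one question more often and asking it in a second way. Extra repeats reduce chance error. They do nothing about an outcome that depends on the test conditions, because every repeat inherits those conditions, and their agreement makes the answer look safer than it is.

With Ostreococcus, that dependence is known. A virus can leave a liquid culture standing and still clear the same strain in soft agarose. Whether this reflects growth conditions, dose or ease of detection is unsettled. Six healthy flasks could thus persuade me to strike off a real host, and the isolation host would give no warning, since a highly susceptible strain lyses either way. I can't simply switch to lawns, because the occasional pair lyses only in liquid.

I'll take the second option, for all thirty pairs. Each starter culture will supply both assays, with identical lysate and lighting. Lawns will be 0.15% agarose with duplicate 3 µl spots, scored on day seven as strong, small or turbid, or absent. Flasks will start at 10^6 cells and 10^7 particles per ml and run fifteen days. That leaves time to repeat conflicts with a dilution series before I report plate and liquid lysis side by side.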